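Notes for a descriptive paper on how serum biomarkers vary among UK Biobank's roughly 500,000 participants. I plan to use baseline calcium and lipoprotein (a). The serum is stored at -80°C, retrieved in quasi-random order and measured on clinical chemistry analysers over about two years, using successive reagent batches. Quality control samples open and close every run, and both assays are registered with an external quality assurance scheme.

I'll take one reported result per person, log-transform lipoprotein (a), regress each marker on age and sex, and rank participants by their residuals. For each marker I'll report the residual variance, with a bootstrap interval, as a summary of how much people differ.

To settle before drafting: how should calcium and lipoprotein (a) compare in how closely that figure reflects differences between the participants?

With shared storage, randomised order and quality control, both figures would seem to measure differences between people equally well. But controls only keep drift within tolerance, and random ordering spreads it evenly without removing its variance. What matters is its size relative to each marker's spread.

Lipoprotein (a) varies more than a hundredfold, largely genetically, with a natural-log SD of roughly 1 or more. Even 5% analytical error would contribute under 1% of that variance. Calcium is tightly regulated, with an observed SD of roughly 0.09 mmol/l. A plausible analytical error of 1.5–2%, including daily drift and reagent changes, is about 0.035–0.047 mmol/l, or roughly 15–25% of the variance. The bootstrap would just put a narrow interval around the inflated figure.

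I'll therefore adjust calcium for analyser, assay date and reagent batch, and estimate the remaining imprecision from controls. As planned, the lipoprotein (a) figure will closely reflect differences between participants, whereas the calcium figure will materially overstate them, and its rankings will be much less reliable.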